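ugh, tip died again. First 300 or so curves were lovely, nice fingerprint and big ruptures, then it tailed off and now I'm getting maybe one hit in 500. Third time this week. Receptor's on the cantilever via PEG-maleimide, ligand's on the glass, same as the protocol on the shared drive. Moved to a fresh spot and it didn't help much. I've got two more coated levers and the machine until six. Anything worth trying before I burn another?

Most likely the receptors on the tip are spent, either unfolded or plugged with ligand pulled off the glass, since a fresh spot didn't help.

1. Rest the tip off the surface in fresh buffer for 15 minutes, then try 200 curves. Recovery suggests refolding.
2. If your receptor tolerates a known elution buffer, dip the lever briefly, rinse and retest. Recovery suggests plugging.
3. Otherwise, swap levers by mid-afternoon. Rinse the glass thoroughly first, keep contact force around 100 to 150 pN with minimal dwell, and move between curves.

If the new lever is silent from the start, suspect the glass and save the last one. If it fades the same way, try fresh maleimide reagent and longer washes next prep, or put the receptor on the glass so each pull samples a fresh one.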